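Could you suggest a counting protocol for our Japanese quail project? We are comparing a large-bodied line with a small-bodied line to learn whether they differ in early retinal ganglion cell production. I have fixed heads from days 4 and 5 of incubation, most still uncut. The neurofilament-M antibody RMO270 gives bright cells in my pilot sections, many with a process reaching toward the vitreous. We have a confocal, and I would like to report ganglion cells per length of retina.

Change the marker before you cut the rest. In chick, precursors of every retinal neuron class briefly express neurofilament-M and the RA4 antigen. Amacrine and horizontal precursors also travel vitreally, so those processes do not establish identity. If quail behave similarly, a line that simply makes neurons earlier could appear to favor ganglion cells.

1. Match the lines by morphological stage. Quail develop faster, so use Hamburger–Hamilton criteria to stay within the equivalent of chick days 3–6.
2. Take 10 µm sections at one central position, because differentiation spreads outward. The chick range is 50–600 µm from the optic nerve head.
3. Apply mouse anti-Islet1, starting at 1:50, rabbit anti-Prox1 at 1:5,000, and DAPI. Mouse anti-Hu C/D at 1:100 can replace Islet1 if used throughout.
4. In thin confocal planes, count Islet1-positive, Prox1-negative nuclei through the whole retinal thickness, and divide by retinal length. Prox1 screens out horizontal cells.
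5. At stages 27–31, which your older embryos may have reached, also exclude cells expressing choline acetyltransferase (ChAT), or cross-check with Brn3a. The first cholinergic amacrine cells otherwise pass as ganglion cells.
6. In both lines, confirm that counted cells lack AP2α, and that Islet1 and Hu C/D largely coincide at the older stages. Cholinergic cells lack AP2α, so step 5 remains necessary.
7. To pair two mouse antibodies, develop Islet1 first at about 1:5,000 with tyramide, then stain conventionally for the second. Verify that the ordinary secondary cannot detect the diluted Islet1.

Report any neurofilament tally as mixed precursors and young neurons. From the equivalent of chick day 7, Islet1 and Hu C/D lose specificity, so validate Brn3a, which may miss some ganglion cells.

This approach rests mostly on qualitative co-staining in chick, without lineage tracing. Run the overlap checks on spare quail sections first, and treat your counts as estimates.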